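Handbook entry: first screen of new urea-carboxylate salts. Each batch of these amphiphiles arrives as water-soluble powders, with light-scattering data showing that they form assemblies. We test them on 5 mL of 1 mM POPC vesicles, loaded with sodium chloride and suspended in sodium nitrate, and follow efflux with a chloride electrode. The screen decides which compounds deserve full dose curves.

1. Make 5 mM stocks in neat DMSO and add them directly to stirred vesicles. Salts active from DMSO can appear inactive from plain water.
2. Run matched DMSO blanks, because solvent can cause leakage.
3. Retest aqueous negatives from DMSO, so that transporters are not discarded.
4. Compare DMSO, water and 95:5 water/ethanol at one dose on one vesicle batch. Evidence is limited and mixed: water/ethanol can match DMSO in pH-gradient assays, and the discrepancy is unexplained.
5. Report stock solvent and concentration, since potency may depend on both.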